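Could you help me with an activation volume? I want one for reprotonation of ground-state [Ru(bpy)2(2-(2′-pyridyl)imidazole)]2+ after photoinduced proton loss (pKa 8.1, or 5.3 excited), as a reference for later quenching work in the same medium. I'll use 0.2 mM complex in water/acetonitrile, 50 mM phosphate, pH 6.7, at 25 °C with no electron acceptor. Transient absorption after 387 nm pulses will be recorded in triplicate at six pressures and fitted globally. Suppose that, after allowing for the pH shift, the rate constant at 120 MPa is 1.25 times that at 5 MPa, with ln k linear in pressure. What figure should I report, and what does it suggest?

Report an activation volume of about −4.8 cm³/mol, with the uncertainty from your six-pressure regression. It suggests a transition state that is modestly more compact than the reactants, most plausibly because it is more strongly solvated.

The figure follows from ΔV‡ = −RT(d ln k/dP). With RT = 2479 J/mol, ln 1.25 = 0.223 and a pressure interval of 115 MPa, this is −2479 × 0.223/115, and 1 J/MPa equals 1 cm³.

At pH 6.7, free protons are only about 0.2 µM, while H₂PO₄⁻ is present at tens of millimolar, so the buffer should be the main proton donor. Transfer takes the complex from +1 to +2 and phosphate from −1 to −2. Developing those charges draws solvent in more tightly, and this electrostriction fits the negative sign, although bringing the partners together may also contribute.

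Quote the value with the solvent ratio, buffer concentration, temperature and pH correction. Since your quenching experiments will use the same medium, it is a suitable reference for the proton-transfer step.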